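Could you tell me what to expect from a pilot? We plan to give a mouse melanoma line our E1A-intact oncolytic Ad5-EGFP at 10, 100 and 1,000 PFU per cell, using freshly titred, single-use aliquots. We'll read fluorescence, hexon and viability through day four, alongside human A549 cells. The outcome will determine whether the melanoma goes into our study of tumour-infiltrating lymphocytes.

Most people would fret about titre lost through repeated thawing, but your aliquots take care of that. What catches my eye is that all your measurements sit well downstream of the event that could make the model useful. A process can begin and have real effects without ever reaching such endpoints. Heart cells derived from stem cells do this: a stimulant raises their enlargement-related transcripts while their area stays put, possibly because they're immature.

For you, early viral expression is the hidden response, and green or dying cells are the growth that may never come. I'd expect A549 to light up and die, while the melanoma could be blank on all three measures. You might then abandon it wrongly.

A mouse melanoma can look that way even at very high doses, yet express E1A, raise MHC I and CD80, and respond strongly in vivo. The evidence is too narrow for me to promise that yours will. Add E1A blots at 24 and 48 hours, with an immediately washed control, and stain for both surface markers at 100 PFU per cell, analysing all live cells. If new E1A appears, keep the line and test efficacy in immunocompetent mice.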